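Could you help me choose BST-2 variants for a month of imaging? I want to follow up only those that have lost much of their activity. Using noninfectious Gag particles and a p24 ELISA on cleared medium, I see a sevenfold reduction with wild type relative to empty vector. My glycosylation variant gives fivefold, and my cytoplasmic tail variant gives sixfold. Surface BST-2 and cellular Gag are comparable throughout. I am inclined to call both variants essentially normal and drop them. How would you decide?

When few particles escape, most p24 left in the medium may be free protein. That background compresses differences between active variants: reductions of five- to eightfold can hide particle reductions of about twenty- to fortyfold. Your three values are therefore probable minimums, and they could conceal quite different activities. Keep both variants until you have done the following.

1. Retain input aliquots from all four conditions, and ultracentrifuge equal volumes through 20% sucrose.
2. Measure antigen amounts in inputs, pellets and all remaining liquid. Make sure they balance, since pellet loss makes a variant look stronger.
3. Compare pellet/input across conditions. This distortion does not appear in every lab's hands, and similar fractions would support your present ranking.
4. Divide vector pellet p24 by each construct's pellet p24, correcting for cellular Gag.
5. Verify the ranking by blotting against serial dilutions of the vector pellet, watching for processing differences.

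Image whichever variants are reproducibly much weaker than wild type by the pellet measure.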